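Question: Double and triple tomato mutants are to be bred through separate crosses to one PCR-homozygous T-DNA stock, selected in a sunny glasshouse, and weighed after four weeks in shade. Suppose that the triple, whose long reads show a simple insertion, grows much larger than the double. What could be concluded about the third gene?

Model answer: The comparison treats separately inherited copies of a region as identical, although only one has been read. Separate crosses can fix different versions of a region if the source contains variation that the selection test cannot see.

Loss of the third gene might suppress the growth defect. Alternatively, the double might carry a harmful rearrangement that the triple lacks, creating a false rescue.

Arabidopsis lines sharing a T-DNA can differ by a large flanking duplication, probably inherited from a mixed stock, despite identical PCR bands and normal routine growth. In tomato this is a possibility to test, and the triple's clean sequence leaves it open. Sequence the double with long reads too, assemble it separately, and compare depth over several hundred kilobases on each side. Test any variant for cosegregation with poor growth in shade, and claim suppression only if it recurs with an independent allele of the shared gene.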